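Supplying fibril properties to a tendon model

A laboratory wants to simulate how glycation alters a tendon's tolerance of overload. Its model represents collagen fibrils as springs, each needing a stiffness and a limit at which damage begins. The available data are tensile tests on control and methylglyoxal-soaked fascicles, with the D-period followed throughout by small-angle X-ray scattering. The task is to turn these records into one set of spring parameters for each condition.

Begin by comparing D₀, the period at a shared pre-stress, between conditions. Concentrated methylglyoxal can shorten it by 1–2 nm, while a native period lengthens only a little over 2 nm before yield. A glycated fibril may therefore show much more strain yet yield at the same period. Assign that strain to a spring of native starting length, and the simulation predicts a reach the fibril never had.

If the baselines agree, strain-based parameters will serve. Otherwise, give each condition three values:

1. The starting point is its measured D₀.
2. The limit is absolute D at tissue yield, defined by a 0.2% strain offset.
3. The stiffness, in MPa/nm, is the steepest slope of smoothed fibril stress against D. Provided the matrix bears negligible load, fibril stress equals tissue stress divided by fibril area fraction.

If the software demands them, derive limiting strain as (D_yield − D₀)/D₀ and modulus as stiffness × D₀, retaining the separate starting lengths. Evidence for the shortening comes from small groups at unphysiological doses, so measure D₀ afresh before modelling aged tissue.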